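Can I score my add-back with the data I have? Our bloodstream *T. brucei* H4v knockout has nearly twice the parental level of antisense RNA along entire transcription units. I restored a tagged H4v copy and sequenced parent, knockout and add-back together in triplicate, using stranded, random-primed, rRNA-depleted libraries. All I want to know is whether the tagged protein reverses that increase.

Yes, your existing libraries can answer that. Depleted RNA becomes misleading when you are looking for the local antisense peaks that follow base J loss, or declaring an unfamiliar mutant normal. Those peaks show up after poly(A) selection, and are probably swamped by the much higher antisense baseline that depletion retains. Your phenotype, however, is the broad H4v-dependent increase. Depletion detects it well, whereas poly(A) libraries would barely distinguish your knockout from its parent.

Go ahead with the ordinary comparison. Tally the two strands separately in 5 kb windows, sliding by 1 kb, and assign antisense from each unit's direction. Express the counts per million mapped reads, since using unit interiors as the reference would cancel the very increase you are following. Then plot knockout over parent and add-back over parent, confirming that sense coverage holds steady.

If the add-back ratio returns to about one across replicates, report that tagged H4v reverses the unit-wide antisense increase in rRNA-depleted RNA. A consistently intermediate ratio suggests partial rescue.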